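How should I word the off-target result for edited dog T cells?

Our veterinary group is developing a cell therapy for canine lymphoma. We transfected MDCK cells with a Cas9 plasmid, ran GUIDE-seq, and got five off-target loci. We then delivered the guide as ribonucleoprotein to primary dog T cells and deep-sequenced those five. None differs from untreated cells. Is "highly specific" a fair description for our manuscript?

Results like yours come from two successive filters. A locus first has to break and capture a tag in MDCK cells, and only then gets examined in T cells. Infrequent breaks can escape tagging, and T cells may favor other loci, perhaps through differences in chromatin, repair or delivery. All five can therefore be negative while an unlisted locus is measurably edited, even though plasmids generally cause more off-target activity.

For now, write that five sites had no detectable indels and that others could be edited. To say more, do the following.

1. Search the dog genome for matches with up to three mismatches in the 19 bases nearest the PAM.
2. Add every match to your five, whatever it did in MDCK cells.
3. Deep-sequence that set in T cells edited by your treatment protocol, with untreated cells from each dog.
4. Confirm faint positives in additional dogs, and state your detection limit.

The evidence for such misses is limited and comes from human cells. This panel will show whether they affect your guide, though it cannot be exhaustive.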